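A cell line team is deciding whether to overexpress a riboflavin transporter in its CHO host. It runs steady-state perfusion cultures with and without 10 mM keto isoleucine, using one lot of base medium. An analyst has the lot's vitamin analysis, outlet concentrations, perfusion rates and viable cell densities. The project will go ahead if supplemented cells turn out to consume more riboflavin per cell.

**What must be measured before the team decides?**

Riboflavin must be quantified in each finished medium, with a labeled standard, both fresh and throughout use. Keto isoleucine can remove upward of half before cells are involved. That magnitude is uncertain and rests on limited evidence, so only direct measurement gives the inlet value. Thiamine cannot stand in for it, because thiamine remains essentially constant despite forming adducts.

**How could the lot analysis mislead them?**

Uptake is q = D × (Cin − Cout)/Xv, or perfusion rate times the inlet-outlet difference, divided by viable density. Imagine a lot value of 600 nM, a true inlet of 240 nM and an outlet of 60 nM. Using the lot gives a difference of 540 instead of 180, tripling apparent uptake and perhaps launching a needless project.

**What would show a real increase in demand?**

The team should restore any missing riboflavin, confirm matching inlets, and recalculate uptake from each culture's own samples. It should subtract chemical loss in the vessel, estimated from cell-free incubations. Only an increase that survives these steps supports greater cellular demand.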